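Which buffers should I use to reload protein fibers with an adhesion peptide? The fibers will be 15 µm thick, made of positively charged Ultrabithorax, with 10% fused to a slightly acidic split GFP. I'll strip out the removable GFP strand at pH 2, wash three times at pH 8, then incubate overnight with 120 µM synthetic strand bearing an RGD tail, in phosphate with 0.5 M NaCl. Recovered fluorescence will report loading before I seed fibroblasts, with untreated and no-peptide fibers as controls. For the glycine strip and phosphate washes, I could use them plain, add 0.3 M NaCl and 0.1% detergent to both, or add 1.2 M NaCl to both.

At pH 2, the GFP opens and releases its strand. Ultrabithorax, barrel and strand should all be positively charged at that point, so repulsion helps separate them, and plain glycine would probably strip well enough. But the old strand still has to diffuse out through several micrometers of packed protein, and some will be inside when the first wash arrives.

That wash is the moment I would worry about. As the pH climbs, the slightly acidic GFP turns negative while the surrounding Ultrabithorax stays positive. The barrel is now incomplete, at least partly unfolded, and tethered within a large excess of oppositely charged protein. In plain phosphate, it could stick to that matrix before recovering a shape that accepts peptide. Any departing strand that turns negative could also be retained and later reclaim its site. Your 0.5 M NaCl arrives only after three washes, and salt may prevent misfolded contacts more readily than it reverses them. Even 120 µM peptide cannot load a barrel that is trapped in the wrong shape.

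So the screening should already be inside the fiber when the pH changes, which is the reason to salt the strip as well as the washes. With 0.3 M NaCl you would get some protection, but the local charge density is high and that may be insufficient. Detergent mainly addresses hydrophobic sticking, and any retained in the fiber could leach out under your fibroblasts.

Using 1.2 M carries its own risk, since salt can encourage acid-unfolded proteins to aggregate. Here, though, the barrels are anchored and make up only a tenth of the subunits, limiting their access to one another. The fibers are stabilized by dityrosine crosslinks, so salt is unlikely to dissolve them, and it will rinse out readily before seeding. Your no-peptide fibers will already reveal fluorescence from incomplete stripping or rebinding, while the untreated ones give you the scale for recovery.

I would add 1.2 M NaCl to both the glycine strip and the phosphate washes, and leave out the detergent.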